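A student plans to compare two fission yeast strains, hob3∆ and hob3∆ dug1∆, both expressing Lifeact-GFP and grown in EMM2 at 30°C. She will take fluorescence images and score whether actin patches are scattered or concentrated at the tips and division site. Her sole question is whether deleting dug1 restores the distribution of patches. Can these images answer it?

Each image arises from Lifeact-GFP binding actin, so bright spots mark patch positions. Let P be the fraction of cells with polarized patches. Restoration is then P(hob3∆ dug1∆) − P(hob3∆).

This subtraction would fail if the reporter erased the contrast. That is a concern for glutathione's effect on width, which is measurable in untagged double mutants but not visible in tagged ones. Here, however, patches stay dispersed in tagged hob3∆, and their restoration by the deletion is visible with the reporter present. She should image the two tagged strains as planned.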